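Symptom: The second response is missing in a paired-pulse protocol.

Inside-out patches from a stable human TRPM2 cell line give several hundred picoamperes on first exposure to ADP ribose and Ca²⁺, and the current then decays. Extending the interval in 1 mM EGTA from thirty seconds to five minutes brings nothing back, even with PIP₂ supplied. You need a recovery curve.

The likely cause is Ca²⁺ trapped by inactivated channels, which appear to bind it even at the roughly 1 nM that EGTA leaves. Replace the interval solution with one containing 10 mM CDTA at pH 7.1 to reach low picomolar levels. Leave out Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the trapped state. Probe with a few 1–2 s pulses and expect partial recovery. The evidence is qualitative, so confirm on one patch that CDTA restores current after an equally long EGTA wash has failed.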